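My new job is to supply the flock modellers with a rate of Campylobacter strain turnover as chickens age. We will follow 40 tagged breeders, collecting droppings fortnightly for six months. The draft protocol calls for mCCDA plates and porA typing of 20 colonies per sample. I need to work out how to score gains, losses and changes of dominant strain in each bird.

The obvious scheme is to score a replacement whenever the colony type changes between visits. But in mixed droppings, picks often miss abundant types that are there on the plate. A type can supply every colony picked while holding only a fifth of direct reads, conceivably by growing more efficiently on agar. I could record a loss while the strain is still abundant, or overlook a real arrival, and the model would inherit both errors.

I therefore need deep sequencing of the porA short variable region straight from each dropping, with artefacts filtered out and visits compared at equal depth. I will also plate a portion, save isolates and sequence all the growth to see which types are culturable. Those proportions can shift considerably, so they won't be my abundance estimates.

Before using any colony counts, I would compare all three approaches on about five samples. Twenty random picks miss a type at 25% with probability 0.75^20, about 0.3%, so repeated misses would exclude them.

I will rewrite the protocol to score gains, losses and dominance from direct reads.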